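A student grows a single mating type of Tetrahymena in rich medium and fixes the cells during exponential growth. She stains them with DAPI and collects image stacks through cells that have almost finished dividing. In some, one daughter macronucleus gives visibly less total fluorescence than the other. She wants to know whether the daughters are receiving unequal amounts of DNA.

**Question 1. When does weak DAPI staining misrepresent DNA in this organism, and does that apply here?**

The known difficulty concerns Pdd1p heterochromatin bodies in new macronuclei late in conjugation. They look faint despite probably concentrating DNA, and are better assessed with an anti-DNA antibody. A growing culture of one mating type is not conjugating and has no such bodies. The student can use DAPI as usual.

**Question 2. How should she measure each daughter's share?**

She should outline both macronuclei throughout an unsaturated stack, excluding the micronuclei. For each, she calculates F = summed intensity − (number of voxels × mean background per voxel). The first daughter's share is F1 / (F1 + F2). Total intensity matters because equally bright nuclei can differ in volume.

**Question 3. How should she interpret the answer?**

A share of 0.5 indicates equal partition. A departure larger than the variation between repeated measurements indicates that one daughter received less DNA. This is biologically reasonable, since macronuclei divide amitotically and need not split their contents exactly.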